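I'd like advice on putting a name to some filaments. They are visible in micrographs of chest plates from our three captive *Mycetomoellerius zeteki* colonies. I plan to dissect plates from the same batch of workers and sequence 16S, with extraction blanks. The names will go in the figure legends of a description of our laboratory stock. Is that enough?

Yes, that design fits. Captive ants become misleading when they stand in for wild ones, because captive *M. zeteki* can have plate bacteria, such as *Amycolatopsis*, that field workers do not show. Your legends describe the laboratory stock itself, so those colonies are exactly what you should sample. Wild workers might lack your filaments altogether.

Keep each colony's plates separate, compare the reads against the blanks, and look for abundant filament-forming taxa. Go ahead with the captive workers, and report the best matches as the likely identities of the filaments.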